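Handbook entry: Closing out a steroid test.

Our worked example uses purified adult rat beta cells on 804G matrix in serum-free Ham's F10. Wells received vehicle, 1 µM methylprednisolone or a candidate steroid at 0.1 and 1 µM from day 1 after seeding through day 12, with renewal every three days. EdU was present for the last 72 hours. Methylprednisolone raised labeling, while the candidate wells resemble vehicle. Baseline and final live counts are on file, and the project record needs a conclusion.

The first dose went in on day 1, when these cells respond to glucocorticoids. A negative becomes doubtful when dosing begins after day 3, because living cultures can be unresponsive by day 6. That does not apply here, so analyze the plate as usual.

1. Compare each treatment's EdU-positive fraction with vehicle from the same preparation, because background labeling varies between isolations.
2. Record the methylprednisolone response. It shows that the cells could enter S phase and that the stain worked.
3. Divide final live counts by both vehicle and baseline counts. The first ratio measures the treatment effect, and the second shows whether the population grew, which labeling alone cannot establish.
4. Estimate the candidate's effect and its uncertainty across independent preparations, since wells from one isolation are only technical replicates.
5. If the counts also match vehicle, enter: "No detectable proliferative effect at 0.1 or 1 µM with treatment on days 1–12; positive control responded." Naming the conditions keeps the claim within what was tested.

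The record can then be closed without repeating the test on another schedule.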